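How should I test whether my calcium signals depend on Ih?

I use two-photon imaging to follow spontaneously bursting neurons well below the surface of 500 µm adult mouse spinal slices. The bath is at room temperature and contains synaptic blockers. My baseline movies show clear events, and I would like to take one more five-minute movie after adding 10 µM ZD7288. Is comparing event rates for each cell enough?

Best answer: Most people would wash the drug in for 10–20 minutes and start the second movie. In your preparation, that risks imaging while much of Ih is still available. Almost complete block can take 70–90 minutes in thick, cool spinal tissue, even with rapid perfusion, and this applies however you detect activity. Cells that need Ih could keep flashing and be scored as unaffected.

Leave ZD7288 on for 90 minutes, keep the synaptic blockers present, and acquire your movie from minute 85 to minute 90.

That timing is based on only a little direct evidence, so verify it if you can patch. At your imaging depth, temperature and flow, give 1.5-second voltage steps from about −60 to −130 mV throughout wash-in. Ih is the steady-state current minus the instantaneous current. Schedule imaging for when 1 − I(t)/I(baseline) reaches a plateau close to 1. Steady calcium activity cannot tell you this.

Image vehicle slices on the same schedule to check for rundown, and remember that lengthy exposure can affect other channels too.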